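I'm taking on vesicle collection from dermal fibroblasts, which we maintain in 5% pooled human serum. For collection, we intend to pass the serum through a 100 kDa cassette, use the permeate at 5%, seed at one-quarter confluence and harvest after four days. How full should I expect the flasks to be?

The percentage stays the same on paper, but the supplement will have crossed a size barrier. Such barriers catch large proteins and their bound partners as well as particles.

With fetal bovine serum, this cutoff removes most protein and can slow stem cells at 5% or even 10%, without lowering viability. I suspect our flasks will likewise be emptier than usual, making fibroblasts seem poor producers, but both serum and cells are different here.

The alternative to try is PEG precipitation, which in bovine serum clears particles similarly, leaves around four times the protein and can preserve stem cell growth. I'll treat some serum with 10% PEG 6000 overnight at 4°C, centrifuge at 1,500 × g for half an hour and sterile-filter the supernatant. Then I'll compare particles, protein and four-day cell counts for precipitated, ultrafiltered and untreated serum, matched for dilution, and choose a depleted serum only if growth holds up.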